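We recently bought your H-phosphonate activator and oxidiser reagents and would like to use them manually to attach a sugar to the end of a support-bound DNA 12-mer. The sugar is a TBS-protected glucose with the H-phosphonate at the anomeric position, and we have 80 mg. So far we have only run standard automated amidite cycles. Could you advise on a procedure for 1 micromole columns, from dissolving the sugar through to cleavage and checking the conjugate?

You can do this with two syringes on the column. Assuming a tetra-TBS triethylammonium salt, 80 mg is about 100 micromoles, enough for five couplings. Try one column first with these starting conditions.

- Make the 12-mer DMT-off, preferably with ultramild amidites and matching capping reagent. Wash with anhydrous acetonitrile and dry under argon.
- Coevaporate 16 mg of sugar with dry pyridine and dissolve in 0.2 mL of dry 1:1 pyridine/acetonitrile. Separately, dissolve 60 micromoles of acid chloride activator in another 0.2 mL.
- Mix, immediately pass back and forth for 3 minutes, then wash. Prolonged premixing lowers the yield.
- Oxidise for 15 minutes with 0.1 M iodine in 98:2 pyridine/water, or as your oxidiser's instructions specify. Wash well, and skip capping and detritylation, since acid cleaves the sugar linkage.
- Cleave with concentrated ammonia at room temperature for 2 to 4 hours (standard bases need much longer), then dry without heat.
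- Desilylate overnight at room temperature in DMSO/triethylamine/triethylamine trihydrofluoride (115/60/75 microlitres), using plastic tubes and HF precautions. Desalt promptly.

Check by ion-pair HPLC and negative-ion MS, expecting the parent mass plus 242. Each additional 114 is a remaining TBS and calls for longer fluoride treatment. Parent plus 80 indicates sugar loss, while unchanged 12-mer suggests drying more thoroughly and coupling twice.

If sugar loss is substantial or coupling stays poor, pyridine may be displacing the phosphorus group from your reactive silylated sugar. Check the spent solutions for glycosyl pyridinium by positive-ion MS. If present, try hindered 2,6-lutidine in place of all pyridine, including in the oxidiser. Coupling may then take up to a day and might not work on support, so test one column.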